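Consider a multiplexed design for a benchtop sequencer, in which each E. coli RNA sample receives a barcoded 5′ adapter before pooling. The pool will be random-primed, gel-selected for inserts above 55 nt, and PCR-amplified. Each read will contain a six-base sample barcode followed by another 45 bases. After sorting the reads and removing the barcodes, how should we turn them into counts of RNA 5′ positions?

An insert of length L supplies the first min(L, 45) bases. If L is below 45, adapter follows and full-length matching fails. Gel selection can leave many such inserts, so a locus where they make up a fraction f retains only about 1 − f of its count. Since f can vary among loci, one scaling factor cannot repair the loss.

Therefore, search raw reads for 3′ adapter. If it is rare and nearly all reads align, align normally. If it is common, use the fact that removing 3′ bases preserves the 5′ position: collect exact matches, shorten the failures by one base, and repeat. Errors also interrupt matches, so infer a short L only when adapter follows.

Two strands of G bases offer about 2G sites, each matching k random bases with probability 1/4^k. Chance hits thus number about 2G/4^k, suggesting an initial floor of 14–16 nt. Retain lengths where real reads map clearly better than shuffled reads.

Finally, each read should count once. Assign 1/n to each of its n locations, and tabulate by position, strand and matched length, alongside unique-only counts.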